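Skimming a vesicle-budding result, I might decide that 4-phenylbutyrate barely affects cargo loading. But the standard buffer is rich in acetate, which binds the same coat-protein pocket and possibly hides part of the drug's effect.

Likewise, enzymes building iron-sulfur clusters look sluggish in the ammonium acetate used for mass spectrometry, perhaps because acetate competes for iron or an enzyme site. The spectra stay clean, and formate inhibits less. In both, a plentiful bystander may be taking part.

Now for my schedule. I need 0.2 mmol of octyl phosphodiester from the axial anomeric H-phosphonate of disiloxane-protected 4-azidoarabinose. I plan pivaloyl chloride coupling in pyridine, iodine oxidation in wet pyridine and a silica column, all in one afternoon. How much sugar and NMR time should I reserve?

My medium also swamps my reactants, so a minor reactivity could become a major route. Pyridine corresponds to acetate, but forms a covalent bond: it can displace the activated phosphorus group, leaving an N-glycosyl pyridinium salt. Budgeting for clean conversion would leave me short.

I'll use 2,6-lutidine throughout, since its methyl groups hinder that attack. Even then I expect about 40%, so I need at least 0.5 mmol of sugar, with five equivalents of octanol and 4.5 of pivaloyl chloride. Coupling takes about 22 hours, so I'll book ³¹P NMR slots on both days. Once it finishes, I'll oxidise with 1.5 equivalents of iodine in 50:1 lutidine/water for an hour at 0 °C.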